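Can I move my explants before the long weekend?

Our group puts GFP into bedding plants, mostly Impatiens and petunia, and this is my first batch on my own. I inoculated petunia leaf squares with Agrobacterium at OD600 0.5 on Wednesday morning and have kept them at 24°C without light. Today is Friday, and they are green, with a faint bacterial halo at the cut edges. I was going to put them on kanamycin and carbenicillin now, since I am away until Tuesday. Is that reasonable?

Yes, move them today. Two to three days of co-culture is normal for petunia leaf pieces, and you have reached two.

You may see colleagues leave their dishes for nearly a week. That is appropriate for multiple bud clusters of Impatiens walleriana, which give next to nothing on a short schedule and need six or seven days with the bacteria. They tolerate the wait because they sit on filter paper with hardly any liquid and no agar, which keeps Agrobacterium in check. Your explants are petunia leaf, where cells at the cut edges take up the DNA well within the usual period, so that exception does not cover them.

A faint halo is ordinary at this stage, although by Tuesday it could be a thick growth that kills the margins. Blot the squares, rinse them if your protocol calls for it, and lay them on your regular regeneration medium with both antibiotics. Make sure the edges touch the medium. Look for bacterial regrowth when you return, and for fluorescent callus and shoots over the following weeks.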